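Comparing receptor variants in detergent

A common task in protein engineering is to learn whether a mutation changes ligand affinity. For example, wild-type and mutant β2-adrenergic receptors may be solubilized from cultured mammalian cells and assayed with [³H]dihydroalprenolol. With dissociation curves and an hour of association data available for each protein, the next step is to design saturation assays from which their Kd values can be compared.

Binding to a solubilized receptor can approach equilibrium from above. If sites fill quickly and then slowly lose affinity, the signal rises, flattens briefly, and falls. Dissociation may still be single-exponential, so neither five half-lives nor an hour of association data establishes equilibrium.

The M2 muscarinic receptor, extracted from Sf9 cells with digitonin, apparently behaves this way. At 30 °C, its [³H]N-methylscopolamine binding peaks near 20 minutes and is steady from 9 to 21 hours, making 15 hours appropriate. Neither the overshoot nor those times can be assumed for an adrenergic receptor.

For each variant, therefore, track specific binding below, near, and above Kd, densely for the first hour and then at 3, 6, 9, 15, and 21 hours. Follow any decline to its end. A lasting, nonzero plateau favors redistribution, and continued decay suggests inactivation. Recovery after a late saturating addition of radioligand helps exclude loss of a fragile subpopulation. Run the saturation assays within the observed plateaus and confirm agreement with the time-course endpoints. Otherwise, a difference in settling rate could be mistaken for a difference in affinity.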